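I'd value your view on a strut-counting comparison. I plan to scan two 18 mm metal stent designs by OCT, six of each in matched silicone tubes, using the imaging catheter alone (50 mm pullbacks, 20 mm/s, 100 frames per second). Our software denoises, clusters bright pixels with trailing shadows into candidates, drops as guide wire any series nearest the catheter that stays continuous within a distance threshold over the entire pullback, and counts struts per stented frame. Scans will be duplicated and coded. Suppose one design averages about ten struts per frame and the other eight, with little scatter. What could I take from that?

Let me start with the sampling. At 20 mm/s and 100 frames per second, frames are 0.2 mm apart, so each pullback has 250 frames, of which about 90 cross the stent. That covers many rings and connectors, so each stent's average should represent its pattern well.

The step I want to think through is the guide wire filter, because you have no guide wire in the tube. Could it pick out real struts and discard them instead? A wire and a strut both give a bright spot with a shadow, and if one design had long, aligned connectors, losing that track would lower its count selectively. But the rule only drops a series that stays continuous over the entire pullback. The stent occupies 18 of the 50 mm, leaving about 160 frames of bare silicone with no metal to continue the track. Even a spine running the whole length of the stent would fall well short. So the filter should find nothing to remove, and the struts stay in the count.

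Beyond that, metal struts in a clean tube are easy targets, and there is no wire shadow hiding part of the circumference. Both designs share the same tubing and processing, and coding keeps expectations out of the analysis. The duplicates tell you about repeatability, so I would average them and compare six stents against six. With little scatter, a gap of two struts per frame should be clear at that sample size.

You can take it as a real difference between the designs. As deployed in these tubes, one presents about two more struts per cross-section than the other, or about 25% more.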